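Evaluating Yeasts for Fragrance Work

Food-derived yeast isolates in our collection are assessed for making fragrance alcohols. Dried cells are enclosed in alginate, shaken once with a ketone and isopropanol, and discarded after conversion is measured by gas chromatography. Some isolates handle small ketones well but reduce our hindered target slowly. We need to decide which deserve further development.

Routine screening uses only calcium beads, which may undersell an isolate because the gelling ion influences catalysis.

1. Try beads cured for 12 hours in chilled 2% w/v zinc chloride and washed in Tris. With Candida parapsilosis, these can convert sluggish ketones much further.
2. Follow the hindered target for a day alongside otherwise identical calcium beads. Transfer to other yeasts is unproven, especially if their reductases are zinc-independent.
3. Adopt zinc for single runs wherever it wins. Reconsider calcium for long-term reuse, since zinc beads can fade faster.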